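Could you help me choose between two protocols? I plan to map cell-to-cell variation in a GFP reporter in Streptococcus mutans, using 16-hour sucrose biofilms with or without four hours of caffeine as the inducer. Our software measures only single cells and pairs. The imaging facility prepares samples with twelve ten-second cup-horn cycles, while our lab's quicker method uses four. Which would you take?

What catches my eye is that your inducer acts before the cells are separated, so it could affect how well they separate. Units left together get measured as one overly rich individual. In single-cell sequencing, for instance, a white blood cell can seem to express haemoglobin, probably because a red cell travelled into the well with it.

Your software avoids that error by rejecting groups, but then you lose their members. Four hours of caffeine makes these biofilms hard to break up, apparently because stress induces a lectin that anchors cells to the matrix. Four cycles will leave large aggregates, which may hold your most responsive cells, so you could understate both induction and variation.

Start with twelve, ice-cold at full amplitude with ten-second rests, and calibrate on the caffeine-treated biofilms. Compare eight and sixteen too, viewing at least three transmitted-light fields each. Use the shortest routine that disperses treated samples as well as controls, apply it to both, and confirm that controls keep their fluorescence and viability.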